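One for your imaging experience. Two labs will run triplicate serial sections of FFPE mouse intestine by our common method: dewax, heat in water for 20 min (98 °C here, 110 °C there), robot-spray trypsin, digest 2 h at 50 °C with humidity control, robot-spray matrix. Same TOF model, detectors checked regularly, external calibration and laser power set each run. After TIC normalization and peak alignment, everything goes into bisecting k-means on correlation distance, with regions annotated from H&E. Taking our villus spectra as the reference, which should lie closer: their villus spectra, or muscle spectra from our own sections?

Correlation distance responds to the relative pattern of peaks, so a laboratory effect must reshape the spectrum to outweigh anatomy. Villi and muscle start far apart, with epithelial and histone peptides prominent in one, and actin, myosin, desmin and collagen peptides in the other.

Your clearest procedural difference is retrieval. Besides reversing crosslinks, hot water extracts some protein and denatures collagen, and 110 °C will do more of each than 98 °C. That should shift some peptide yields, but both treatments expose largely the same abundant proteins to the same enzyme. Reversing the ranking would take something close to failed retrieval or substantial tissue loss at one site, which is unlikely at these settings.

The other risk is a site-specific background. Residual wax can suppress ions, trypsin contributes autolysis peaks, moisture moves peptides, and matrix adds cluster ions. TIC normalization cannot remove these patterns, and they could dominate weak pixels in the lumen or at edges. In well-digested tissue, though, common dewaxing, robotic spraying and controlled humidity should keep them smaller than the villus-to-muscle contrast. Calibration and alignment handle mass shifts, while correlation ignores overall intensity.

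Their villus spectra should lie closer to your villus reference than your own muscle spectra do. Once off-tissue pixels are set aside, I would expect the early splits to separate mucosa from muscle across both laboratories, with any separation by site appearing later, within a tissue type.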